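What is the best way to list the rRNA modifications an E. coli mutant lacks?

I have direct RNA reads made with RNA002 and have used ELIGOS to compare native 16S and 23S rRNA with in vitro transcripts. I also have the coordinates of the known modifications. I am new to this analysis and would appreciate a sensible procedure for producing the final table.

Most people first subtract their calls from the 36 known sites. However, wild type itself yields only about 31, so the remainder includes false losses. Dropping troublesome modification types fails too, because the two m6A sites behave differently.

Ask instead whether each particular site is called in wild type. Normally, 23S m6A2030 is, making its absence a sign of possible RlmJ deficiency. The usual blind spots are 23S m6A1618 and m5C1962, and 16S m5C967, m5C1407 and m4Cm1402. Not every lab finds the same, so treat this as provisional until you have put your parental strain through the same pipeline.

Tune on the parent, starting from an odds ratio of at least 2.5 and an adjusted P of at most 0.00001. Look five positions each way, since m3U1498 can register five nucleotides upstream.

List blind or poorly covered sites as undetermined. For other missing calls, compare error rates: the unmodified control's rate supports loss, the parent's suggests a threshold artefact, and anything between suggests partial modification. Follow up by checking the gene and promoter and running a site-specific assay.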